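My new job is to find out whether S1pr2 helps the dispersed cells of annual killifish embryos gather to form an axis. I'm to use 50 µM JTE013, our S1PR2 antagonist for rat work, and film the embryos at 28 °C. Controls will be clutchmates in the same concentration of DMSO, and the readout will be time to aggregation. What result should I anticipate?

Solvent might slow development, but the matched controls account for that. I'm less comfortable that our only link between compound and target comes from another branch of the vertebrates. Across such distances an inhibitor can lose its target or pick up others, perhaps because the proteins have drifted, perhaps because entry into the animal differs.

If JTE013 misses the killifish receptor, I'll see aggregation on time and be tempted to write off S1pr2. If it hits something else, I could misattribute a delay.

I suspect a blank result, since at 50 µM it doesn't rescue S1pr2 overexpression in zebrafish embryos. In those fish, 100 µM TY52156 also acts on S1pr1 despite its S1PR3 label, and 50 µM VPC23019 looks like a broad blocker. But killifish could differ again, so I need their own answer.

I'll inject one-cell embryos with each killifish receptor's mRNA separately, titrating until I have a phenotype I can score. Then I'll split each batch between vehicle and the antagonists, at several doses, and count affected embryos. A useful treatment should rescue the s1pr2 batch and leave the rest unchanged. I'll film with whichever passes, and use CRISPR knockout if none does.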